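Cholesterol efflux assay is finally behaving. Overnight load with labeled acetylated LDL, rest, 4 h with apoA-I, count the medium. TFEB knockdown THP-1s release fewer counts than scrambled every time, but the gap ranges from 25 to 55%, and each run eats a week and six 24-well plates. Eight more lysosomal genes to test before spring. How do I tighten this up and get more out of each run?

Count the cells too, since medium counts alone confound efflux with loading and cell number, and TFEB knockdown could change both.

1. Lyse in 0.1 M NaOH and calculate percent efflux as 100 times medium counts over medium plus cell counts. Spin the medium first to remove floaters.
2. Subtract matched wells without apoA-I.
3. Check counts per milligram of protein before efflux, since TFEB loss may lower uptake, though not in every system. If loads differ, adjust acetylated LDL doses to match them.
4. Standardize PMA treatment and reagent lots, and check knockdown each run, as it may explain the remaining spread.
5. Move to 96-well plates if pilot counts are adequate, otherwise 48-well. Quadruplicates with and without apoA-I fit four genes plus scrambled and TFEB in 48 wells, so two plates cover everything.

Run that three times, then confirm hits with an independent knockdown reagent. Starting batches a few days apart will save weeks.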